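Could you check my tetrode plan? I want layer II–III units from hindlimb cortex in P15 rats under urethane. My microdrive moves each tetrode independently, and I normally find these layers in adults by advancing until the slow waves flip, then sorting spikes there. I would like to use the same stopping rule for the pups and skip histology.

That rule would give you layer IV–V units. At P15 the flip lies around 750–900 µm, versus 400 µm in adults, because upper- and middle-layer excitation contributes little to the waves. If immature pathways are responsible, the offset should fade as pups grow, so match ages closely.

First run a dyed, cortex-spanning probe with a distant reference in two or three P15 rats under urethane. Map the flip and layer boundaries from the pia, correcting sections for shrinkage. Then stop your tetrodes at the II–III depths those sections give.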